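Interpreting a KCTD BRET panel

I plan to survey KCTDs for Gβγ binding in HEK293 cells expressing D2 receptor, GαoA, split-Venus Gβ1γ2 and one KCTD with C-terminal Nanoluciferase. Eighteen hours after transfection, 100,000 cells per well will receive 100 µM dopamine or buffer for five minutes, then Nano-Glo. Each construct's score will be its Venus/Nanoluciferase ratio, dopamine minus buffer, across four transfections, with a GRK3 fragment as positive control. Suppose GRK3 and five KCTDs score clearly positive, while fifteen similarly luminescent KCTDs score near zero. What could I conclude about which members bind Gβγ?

Your score measures how much energy transfer changes when dopamine releases Gβγ. The GRK3 fragment suits that readout because it is largely excluded from Gβγ until Gαo lets go. A KCTD needn't behave that way. One that captures Gβγ during eighteen hours of coexpression, or binds a surface accessible in the heterotrimer, could have substantial BRET in both wells and score zero after subtraction. This could erase the whole signal, and it is plausible for overexpressed oligomers that bind avidly enough to compete with Gα.

The tag is a second concern. KCTDs have very different C-terminal regions, and in some these contribute to Gβγ binding. Nanoluciferase could obstruct binding or sit too far from Venus. Because transfer falls steeply with distance, a few extra nanometres could hide an interaction. Similar luminescence makes poor expression an unlikely explanation, and GRK3 shows that receptor activation and Gβγ release work, but neither establishes that each fusion can report binding.

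The positives could in principle reflect bystander transfer as Gβγ redistributes. Subtraction removes steady background, however, and fifteen similarly bright constructs with no response argue against a general artifact, so I would take the five seriously.

You could conclude that five KCTDs show dopamine-induced association with Gβγ, consistent with binding the released dimer. You could not conclude that the other fifteen don't bind, or that binding is confined to those five. Start by examining the unsubtracted buffer ratios against donor-only wells and a similarly localized nonbinding control. Follow elevated basal signals with acceptor titration or competition by a GRK3 fragment lacking luciferase, and test the negatives with N-terminal tags and controlled co-immunoprecipitation before calling any of them nonbinders.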